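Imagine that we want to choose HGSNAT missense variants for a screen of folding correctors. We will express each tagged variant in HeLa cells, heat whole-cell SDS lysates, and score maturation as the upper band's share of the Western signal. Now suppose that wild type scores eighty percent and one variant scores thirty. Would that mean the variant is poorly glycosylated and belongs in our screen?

That score means something only if we have named the bands correctly, and here the obvious names mislead us. Wild-type HGSNAT is predicted at about 70 kDa, yet its monomer runs at 62 with the glycans already attached. Extract these cells directly in SDS, heat at 65°C, and most of the signal turns up roughly a quarter higher, in what is probably an aggregate. We could spend a whole screen correcting a difference in how two proteins tolerate sample preparation.

So before ranking anything, we divide each harvest, wild type and variant alike. One half gets the hot SDS treatment. From the other we collect membranes, rotate them overnight in cold 1% dodecyl maltoside, and spin. We denature that extract overnight at room temperature in reducing SDS buffer, and do the same with its pellet so that we can see what stayed behind. Then we blot equal cell equivalents side by side.

Watch where the signal goes. If it moves from the lower band to the upper in the harsh preparation, we discard our maturation score. We then judge each variant's glycosylation by digesting its gentle extract with glycosidase beside a mock digest, and choose candidates from there.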